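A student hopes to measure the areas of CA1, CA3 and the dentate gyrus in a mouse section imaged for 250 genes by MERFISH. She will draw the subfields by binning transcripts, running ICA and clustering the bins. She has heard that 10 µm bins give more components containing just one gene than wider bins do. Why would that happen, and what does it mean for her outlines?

1. What causes the effect?

The cause is unsettled. Tiny bins might contain too few cells and transcripts, or they might resolve real single-gene patterns, such as RNA concentrated in cell bodies or processes.

2. Must she know the cause to proceed?

No. Bins of 40 µm give fewer such components and still recover mouse brain anatomy, so she should start there.

3. What if she needs sharper borders?

She should analyze one section identically at 10, 20 and 40 µm, then measure areas at the finest width that retains coherent multigene cell-type signatures and interpretable clusters.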